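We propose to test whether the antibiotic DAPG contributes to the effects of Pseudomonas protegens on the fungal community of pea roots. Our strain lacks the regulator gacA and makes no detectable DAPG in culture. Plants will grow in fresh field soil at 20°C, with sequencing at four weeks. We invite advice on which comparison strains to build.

Review: The fungal profile records an outcome without revealing how it arose. Block one supply route and another may take over, hiding a real dependence. Immune cells given galactose instead of glucose, for instance, maintain growth signalling by respiring more, and so seem indifferent to glucose.

Your strain retains enzymes that convert phloroglucinol to DAPG, and soil neighbours may provide that precursor. Deleting phlD, which makes it internally, could therefore wrongly suggest that DAPG leaves fungi untouched.

Build an in-frame deletion of the downstream gene phlA in your gacA strain, and compare it in soil with the parent and a gacA phlD mutant. Measure DAPG from all three on agar with and without 50 µg/mL phloroglucinol. Feeding should restore production except where phlA is missing.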